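Does turning up in the right place prove membership? In membrane simulations, a calcium ion still wrapped in water can sit at the same depth as one bound to lipid. Depth profiles lump them together, and only counting direct contacts shows how many are bound.

Similarly, loose pigment travels with purified photosynthetic complexes and can make a mutant's built-in pigments seem altered. Another density gradient shows which differences persist. The mechanisms differ, but both measurements mistake company for incorporation.

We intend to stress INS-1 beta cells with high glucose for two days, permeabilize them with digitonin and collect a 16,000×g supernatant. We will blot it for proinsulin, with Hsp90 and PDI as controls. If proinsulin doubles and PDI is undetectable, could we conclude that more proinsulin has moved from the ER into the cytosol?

The supernatant, like a depth, can hold molecules in two states. Proinsulin sealed in transport vesicles could accompany the cytosol as loose pigment accompanies a complex, so extra secretory traffic might pass for escape. In 293T cells, vesicles contaminate such supernatants even when PDI is absent. Suspect the same here, and treat each band as an upper bound on free protein extracted.

1. Clear the supernatant at 100,000×g for 30 minutes at 4°C.
2. Check that the vesicle marker ERGIC-53 sediments.
3. Test both supernatants with trypsin, with and without Triton X-100. Enclosed proinsulin should be digested only with detergent.
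4. Claim a cytosolic increase only if it persists in cleared, accessible material.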